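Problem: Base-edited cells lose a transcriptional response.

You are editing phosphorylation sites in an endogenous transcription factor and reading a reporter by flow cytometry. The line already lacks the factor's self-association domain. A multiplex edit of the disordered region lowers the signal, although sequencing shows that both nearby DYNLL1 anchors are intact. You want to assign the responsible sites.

Choose guides whose edits, including bystanders, spare each entire DYNLL1 footprint: the anchor, at least five residues upstream, and a little downstream. Flanking substitutions can weaken binding, and small losses at two motifs can together cripple a factor that cannot otherwise self-associate. Edit sites inside footprints in separate lines, individually and jointly. Compare reporter signal and binding with parental and anchor-disabled cells, all lacking the self-association domain. If both fall, phosphorylation remains unproven. Evidence for direct weakening is limited, so check whether unphosphorylated wild-type and edited fragments bind differently.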